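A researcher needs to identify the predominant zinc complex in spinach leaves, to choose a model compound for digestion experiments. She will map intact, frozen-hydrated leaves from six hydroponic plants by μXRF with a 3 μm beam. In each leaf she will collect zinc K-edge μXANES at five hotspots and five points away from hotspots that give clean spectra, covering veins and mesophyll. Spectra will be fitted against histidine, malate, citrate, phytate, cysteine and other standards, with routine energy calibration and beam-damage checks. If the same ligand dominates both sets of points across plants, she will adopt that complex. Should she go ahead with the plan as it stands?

The quantity required is the complex holding the largest share of total leaf zinc, because digestion acts on the whole leaf. The plan succeeds only if the measured points represent that total.

Preparation is unlikely to mislead her. Keeping leaves intact and frozen-hydrated limits redistribution and ligand exchange, and beam damage is already being checked. Spectral similarity is a modest limitation: malate and citrate are difficult to separate by XANES, so the answer may be a ligand class, but that is generally enough to choose a model compound.

Point selection is more serious. Hotspots are concentrated by definition, and the other points appear to correct for this. However, those points must give clean spectra, and in a hydrated leaf probed with a 3 μm beam, spectral quality depends strongly on how much zinc lies in the beam. Both sets therefore favour zinc-rich locations, even when they cover veins and mesophyll. Dilute zinc spread through large vacuoles could be excluded from both. For illustration, if measurable locations occupy two percent of the volume at ten times the concentration elsewhere, they hold only about seventeen percent of the zinc.

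The omitted pool could also differ chemically. Concentrated deposits may involve phosphate or phytate, whereas dissolved zinc in acidic vacuoles is more likely to associate with organic acids. Agreement between the two sets would not exclude this, since they share the same bias, and six plants would simply reproduce it. The sampled complex might still be the predominant one, but there is a substantial risk that it is not, and this design almost certainly cannot tell.

She should therefore amend the plan before proceeding. She should collect bulk zinc XANES on cryogenically ground whole leaves from each of the six plants, kept frozen throughout, so that all zinc contributes in proportion to its amount. The bulk fit should determine the model compound, with the microbeam data showing where the different forms occur.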